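An assumption built into an analysis can come back out disguised as a finding. People recalling a dot's position in a picture, for instance, drift toward certain regions. An analyst who decides beforehand how many regions exist can miss some and misplace others, because the fit merges neighbours to meet its quota. Passing each person's answer to another, repeatedly, lets the pattern emerge without that restriction. The general move is to measure what had been stipulated.

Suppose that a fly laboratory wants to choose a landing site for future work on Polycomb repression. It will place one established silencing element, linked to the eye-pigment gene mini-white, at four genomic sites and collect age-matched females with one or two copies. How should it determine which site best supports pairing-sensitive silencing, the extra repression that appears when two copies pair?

This comparison also invites a stipulation, namely how much pigment a second copy ought to add. Declaring that it doubles the colour is like declaring the number of remembered regions, and the silencing estimates must bend to fit. Wherever the natural increase is greater, silencing will be understated, so the best site could be ranked last.

For reasons still unknown, mini-white alone roughly doubles at some sites but rises as much as tenfold or so at others. The laboratory therefore needs an element-free reporter at each of its four sites. It should extract pigment from 30 to 50 heads per sample, calculate the one-copy/two-copy ratio for every line, and divide each test ratio by the control ratio from the same site. The strongest candidate is the site whose score lies furthest above 1, allowing for uncertainty in all four readings.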